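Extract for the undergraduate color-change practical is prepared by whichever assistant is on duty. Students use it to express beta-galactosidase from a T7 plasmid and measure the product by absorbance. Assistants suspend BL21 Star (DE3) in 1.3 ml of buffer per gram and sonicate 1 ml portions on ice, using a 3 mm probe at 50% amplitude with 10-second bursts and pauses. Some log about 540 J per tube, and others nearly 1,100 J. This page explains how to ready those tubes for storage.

1. Divide each tube's joules by its milliliters, and sort the tubes before pooling. Here, about 540 J/ml is optimal and about 1,070 J/ml is excessive. The custom of freezing this strain immediately suits the first group but sacrifices yield in the second.
2. Add DTT to 3 mM, then pellet the debris for 10 minutes at 12,000 × g and 4°C. Keep the supernatants.
3. Flash-freeze the optimal group now, because it performs well without further handling.
4. Give the excessive group a run-off incubation of one hour at 37°C, repeat the centrifugation, and flash-freeze the cleared liquid. This recovers activity lost to harsh sonication, even with T7 templates.
5. If a reading is missing or falls between the groups, process half each way, since there is no established cutoff.
6. Before class, compare incubated and untreated samples from the high-energy group using the students' plasmid. The amount recovered is poorly established, so do not assume that rescued extract matches the best tubes.
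7. Stop future sonications near 540 J/ml, since avoiding the loss usually beats repairing it.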